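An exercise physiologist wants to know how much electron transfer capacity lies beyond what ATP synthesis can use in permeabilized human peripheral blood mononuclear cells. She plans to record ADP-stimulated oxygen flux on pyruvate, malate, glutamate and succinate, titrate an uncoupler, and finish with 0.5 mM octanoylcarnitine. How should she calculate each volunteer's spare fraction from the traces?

Let P be the ADP-stimulated flux and E the uncoupled capacity on the same substrates. The spare fraction is

S = 1 − P/E.

Using the last plateau for E assumes that an extra substrate cannot reduce respiration. In these cells, though, flux can fall when octanoylcarnitine follows uncoupling. If it falls by d, the calculation becomes

S′ = 1 − P/(E − d).

P was recorded earlier and is untouched, so the entire loss comes out of the margin she wants to measure. Should d equal E − P, a real reserve would appear to be zero. There is no established value of d to add back, so E must be read without that injection.

Fatty acid oxidation can come from a parallel, coupled chamber given 1 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c in turn. It equals the final flux minus the low-malate flux.

She should therefore end the main run's additions with the uncoupler titration, take its maximum as E, and calculate 1 − P/E for each volunteer.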